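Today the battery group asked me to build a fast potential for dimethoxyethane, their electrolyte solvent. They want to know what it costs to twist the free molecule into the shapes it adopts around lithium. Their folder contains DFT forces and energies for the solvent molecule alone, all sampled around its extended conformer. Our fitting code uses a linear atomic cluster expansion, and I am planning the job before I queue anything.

Every total energy in that folder includes several eV of binding per atom, although the differences between frames are tiny. If I remove the mean, I discard that depth. My model reduces to its one-body terms when atoms are far apart, so it would rate a cloud of atoms as equal in energy to the solvent. The curled shapes are unsampled, and the path toward them could plunge when it ought to rise, despite involving no reaction.

I will therefore queue three single-atom jobs first: doublet hydrogen, triplet carbon and triplet oxygen, all with the group's DFT settings. Their energies become my fixed one-body values, E0. I will train on forces plus E_total − Σ E0, summing over all atoms. I must check that the subtraction happens only once and that the solver neither recenters nor fits an intercept.

I expect a marginally worse test score and will accept it. This practice rests on sparse evidence, so I will tune regularization with DFT scans into the curled region and reserve another scan for checking before I quote any twisting costs.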